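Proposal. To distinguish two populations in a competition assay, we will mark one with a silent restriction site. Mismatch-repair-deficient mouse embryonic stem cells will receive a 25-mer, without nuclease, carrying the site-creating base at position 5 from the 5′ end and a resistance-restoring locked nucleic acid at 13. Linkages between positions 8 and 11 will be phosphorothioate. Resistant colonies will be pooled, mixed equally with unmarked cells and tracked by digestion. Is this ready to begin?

Review. Not yet. The marker is joined to the selected base by a tether that is reinforced along only part of its length. A connection can still fail at an exposed point, and selection will not reveal the failure if the part it tests survives.

These cells tend to remove the oligo's 5′ arm, probably with an endonuclease. Your design leaves three ordinary bonds between the marker and the protected block, which probably explains why this arrangement keeps the outer change in only about half of resistant colonies. The rest of your marked pool would be scored as competitors. An equal mixture would read as roughly one to three, and could be mistaken for a fitness defect.

Slide the block outward until it touches the marker. Make linkages 5–6, 6–7 and 7–8 phosphorothioate, return the others to phosphodiester, and keep the marker base as ordinary DNA. Do not slide it all the way to the terminus, where it gives no gain. Adjacent protection should give around 90% retention, though that figure comes from one reporter locus and needs checking in a pilot. Since even that leaves some colonies unmarked, genotype them individually and pool only those with the site.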